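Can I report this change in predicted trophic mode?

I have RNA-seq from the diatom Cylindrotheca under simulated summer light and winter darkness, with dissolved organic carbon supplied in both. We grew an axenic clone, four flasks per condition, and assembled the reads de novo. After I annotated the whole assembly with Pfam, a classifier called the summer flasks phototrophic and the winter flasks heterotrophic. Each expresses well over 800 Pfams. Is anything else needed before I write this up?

Most people would check the preprocessing and replicates, then report the calls as predictions, and that is right here.

Seasonal switches need extra suspicion when a species' transcripts have been picked out of community RNA by similarity to a reference database. Gaps in the reference then masquerade as unexpressed genes, so the binning should be repeated with a second database. You grew an axenic clone and annotated its whole assembly. No taxonomic reference decided which transcripts counted, so there is no binning to repeat.

Confirm that you kept the model's selected features, filled missing ones with zeros and used the scaler fitted to its training data. Show the call for every flask. Summed transcripts per million for photosynthesis, carbon fixation and catabolic pathways will help readers see what changed.

Then write that the predicted mode shifted from phototrophy to heterotrophy under winter conditions. Cells in darkness also consume their own reserves, so measure substrate uptake or dark growth if you want to claim that they lived on the added carbon.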